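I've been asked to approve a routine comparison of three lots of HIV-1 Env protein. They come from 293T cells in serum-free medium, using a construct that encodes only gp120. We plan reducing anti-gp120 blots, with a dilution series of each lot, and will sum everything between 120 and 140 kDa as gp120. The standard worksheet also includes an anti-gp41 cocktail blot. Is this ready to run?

Saturation is the obvious concern, but the dilutions will let me choose signals in the linear range.

What makes me pause is giving several bands one identity when a probe might be blind to an alternative form. An unrecognised species would silently join the total. Anti-gp41 cocktails can miss uncleaved gp160 near 140 kDa despite staining free gp41 well, so on particles I wouldn't accept their silence as evidence that everything was gp120.

For that mistake to happen, though, the cells must be able to make gp160. This construct has no gp41 portion, so there is no such precursor to overlook. Variable glycosylation is the ordinary explanation for a spread of gp120 sizes.

I'll approve the plan unchanged. We'll subtract background, sum the anti-gp120 signal across that range, and compare the lots at matching, unsaturated dilutions.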